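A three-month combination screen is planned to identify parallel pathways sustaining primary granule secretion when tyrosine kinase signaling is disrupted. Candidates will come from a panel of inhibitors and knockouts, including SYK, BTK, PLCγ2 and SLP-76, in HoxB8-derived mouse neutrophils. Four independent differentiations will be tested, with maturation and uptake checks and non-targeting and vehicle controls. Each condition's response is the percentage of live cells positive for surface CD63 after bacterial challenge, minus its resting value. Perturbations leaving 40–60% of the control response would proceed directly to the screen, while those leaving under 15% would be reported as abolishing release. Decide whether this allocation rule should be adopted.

The percentage of CD63-positive cells records how many cells cross a gate, while the allocation rule treats it as how much secretion remains. Could perturbed and control cells differ in ways that separate those quantities?

Delayed maturation and poor bacterial uptake are obvious candidates, but both are being checked. Vehicle and non-targeting controls cover solvent and editing effects, and four differentiations address culture variation. None of these establishes how gate crossing relates to the amount released.

What if a perturbation changes the number of granules fused per cell? Control cells lying far above the gate could lose most of their secretion and still leave half the population positive. That condition would enter the screen with little residual release to explain. Conversely, if controls sit just above the gate, a moderate reduction could push nearly every cell below it, and continuing secretion would be reported as abolished. Either error could repeat faithfully across all four differentiations.

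Does subtracting the resting value repair this? It removes background positives but cannot recover the amplitude of each response. A perturbation that raises resting CD63 also leaves less room for an increase. Fluorescence intensity would be more informative, although it still depends on granule CD63 content and retrieval from the surface, both of which might change when signaling is disrupted.

These are risks, and the percentage may yet track secretion well. However, both cutoffs depend on that relationship, and a short comparison costs little against three months of screening.

Do not adopt the rule as written. First measure a primary granule cargo, such as myeloperoxidase by immunoassay, in resting and challenged supernatants from the controls and candidates, expressed as a fraction of total cellular content. Measure LDH alongside it so that lysis is not counted as secretion. If cargo release reproduces the CD63 categories, use the rule, reserving “abolished” for release indistinguishable from resting levels. If it does not, allocate candidates and run the screen on cargo release.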